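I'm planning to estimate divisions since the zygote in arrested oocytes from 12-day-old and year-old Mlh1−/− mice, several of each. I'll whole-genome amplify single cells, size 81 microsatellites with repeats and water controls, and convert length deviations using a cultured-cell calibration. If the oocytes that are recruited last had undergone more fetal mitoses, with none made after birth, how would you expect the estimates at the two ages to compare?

My first expectation is that the year-old mice give higher estimates. At 12 days, the ovary still holds most of its reserve, a mixture of oocytes that stopped dividing early and late. If those with fewer mitoses are recruited first, the ones left after a year will be enriched for longer mitotic histories. The average rises without any cell dividing again.

What could undo that reading is a clock that keeps running during arrest. If microsatellites changed length over those months, the calibration would count the changes as divisions, and the error would push in the same direction. So how large could it be? Length changes arise mainly by slippage during DNA synthesis. Each S phase copies all 81 loci, and without Mlh1 the slips largely go uncorrected. An arrested oocyte only makes repair patches. As a rough estimate, ten thousand lesions a day, with patches of one to ten nucleotides, comes to a few million to a few tens of millions of nucleotides in a year. One replication makes about ten billion, so that is under 1% of a division's synthesis. Repair would have to be hundreds of times more prone to slippage, or heavily concentrated at your loci, to mimic even one division.

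Some long repeats do expand in non-dividing cells, but that process largely depends on mismatch repair proteins, including MLH1, which your mice lack. Amplification stutter affects both ages, and an error in the calibration would rescale both without reversing their order.

So the first expectation holds. Compared mouse by mouse, the year-old animals should have higher median estimates, mainly through loss of the low-division oocytes. Their values should sit toward the upper part of the 12-day distribution, with the size of the shift set by how much fetal division numbers vary and how strictly recruitment follows them.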